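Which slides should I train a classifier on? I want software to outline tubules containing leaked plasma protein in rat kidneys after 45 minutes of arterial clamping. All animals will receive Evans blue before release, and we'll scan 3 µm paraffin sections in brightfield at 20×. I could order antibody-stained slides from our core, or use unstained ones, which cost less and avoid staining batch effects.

Best answer: The unstained option assumes that what colours a whole organ will also colour a nearly transparent slice of it. Tracers can fail that assumption, because there is little depth to absorb light and every processing bath is a chance to lose them. Annotations then inherit the false negatives.

In post-ischemic rat kidney, the sparse evidence says that tubules can be full of albumin and show no blue. Nobody has established which of those mechanisms is responsible. Red cells in vessels do remain blue, so your software could become a good detector of reperfused blood while reporting hardly any tubular leak.

Order albumin immunohistochemistry, because that is what maps the escaped protein. Ask the core to quench endogenous peroxidase and supply no-primary and chromogen-only controls from injured kidneys, as hemoglobin can turn brown without antibody. Annotate stained lumens and diffusely stained tubular cytoplasm as positive, and exclude vessels and small reabsorption droplets. Use the Evans blue for a gross photograph of each bisected kidney, and for one adjacent unstained section showing where blood got back in.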